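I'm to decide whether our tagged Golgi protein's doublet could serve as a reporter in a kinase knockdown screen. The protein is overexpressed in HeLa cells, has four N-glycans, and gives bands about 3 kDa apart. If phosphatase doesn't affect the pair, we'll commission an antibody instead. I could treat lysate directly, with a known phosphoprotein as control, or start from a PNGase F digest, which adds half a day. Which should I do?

The quick route asks me to detect the loss of one attachment while much larger ones stay put. I can't assume that they are bystanders. They might swamp a modest difference in migration, or they, or the fold, might keep the enzyme out. Either would make a real modification look absent.

So what would I learn from straight lysate? A merged band would be useful. An unchanged pair might only reflect the four glycans, yet I'd discard a usable reporter and pay for an antibody. My control wouldn't warn me, because it is a different protein and only shows that the phosphatase is alive.

An N-glycoprotein doublet can stay split after either enzyme and collapse after the two together. I only know that of one protein, with no settled mechanism, but half a day is a small price. I'll take the longer route.

I'll lyse with protease inhibitors, leave out phosphatase inhibitors, denature, and add nonionic detergent to counter the SDS. Four matched tubes will get buffer, phosphatase, PNGase F, or PNGase F followed by phosphatase with its cofactor. The last two decide it. If the double digest gives one band with about the summed signal, and inactivated phosphatase doesn't, I'll take the doublet forward as a probable phosphorylation reporter, reading it in PNGase F-treated samples unless phosphatase alone also merges it.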